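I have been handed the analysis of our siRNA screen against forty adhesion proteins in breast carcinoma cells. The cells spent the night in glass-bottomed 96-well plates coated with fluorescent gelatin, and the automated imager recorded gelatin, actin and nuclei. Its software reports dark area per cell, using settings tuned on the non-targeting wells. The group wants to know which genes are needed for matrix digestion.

Gelatin goes dark whether cells digest it or pull it off the glass. These knockdowns may change traction, so a coating that survives controls could tear elsewhere, hiding or reversing a real hit. Before thresholding, I will view raw gelatin beside actin for every siRNA, with labels hidden. Sharp gaps adjoining bright, bunched gelatin get outlined and excluded, folds included, from background and mask. I will divide the remaining dark area by nuclei in the same regions and report tearing separately. These visual cues are unvalidated, so I will check that suspected tears persist under GM6001, a metalloprotease inhibitor.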